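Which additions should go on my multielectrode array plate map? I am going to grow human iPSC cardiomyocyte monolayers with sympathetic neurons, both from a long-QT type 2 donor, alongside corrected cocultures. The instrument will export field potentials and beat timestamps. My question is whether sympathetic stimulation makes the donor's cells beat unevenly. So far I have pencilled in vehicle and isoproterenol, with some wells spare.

Use those spare wells to stimulate the neurons. In three-dimensional muscle fused to sympathetic organoids, with a KCNH2 variant in both, nicotine under atropine brings out irregular beating that isoproterenol (isoprenaline) misses. That finding covers two variants in one background, so your donor and flat cultures need their own check.

For each genotype, assign some cocultures to 1 µM isoproterenol and others to 30 µM nicotine under 100 nM atropine. Record before dosing, then calculate the standard deviation of beat intervals over the first 30 seconds. Compare the change between donor and corrected wells. Scroll through the field potentials for extra beats, as speeding up can itself alter the spread.

Include donor cardiomyocytes without neurons and give them nicotine under atropine too. Suspect a direct drug effect only if they become less regular than they were beforehand. Also verify coupling: the nicotine challenge should accelerate corrected cocultures, and propranolol should reverse that.

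Put both challenges on the map, and don't report an absence of sympathetic triggering from quiet isoproterenol wells.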